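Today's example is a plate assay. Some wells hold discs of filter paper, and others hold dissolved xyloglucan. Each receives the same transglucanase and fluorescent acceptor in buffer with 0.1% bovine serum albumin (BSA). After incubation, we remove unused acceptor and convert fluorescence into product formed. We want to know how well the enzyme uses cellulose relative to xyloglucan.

First titrate BSA from zero through 0.1, 1, 3 and 5 to 10% on both donors, at fixed loading. Whatever your detector, 0.1% can leave cellulose activity strongly suppressed, probably because enzyme sticks to fibres. About 3% can lift it while barely changing soluble activity, though that evidence rests on one enzyme. So measure retention too. At each dose, leave enzyme on damp discs overnight without acceptor, elute for six hours, and assay on xyloglucan. Divide by a disc-free control. Rising recovery supports sticking. Then compare donors at the lowest dose giving near-maximal cellulose activity.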